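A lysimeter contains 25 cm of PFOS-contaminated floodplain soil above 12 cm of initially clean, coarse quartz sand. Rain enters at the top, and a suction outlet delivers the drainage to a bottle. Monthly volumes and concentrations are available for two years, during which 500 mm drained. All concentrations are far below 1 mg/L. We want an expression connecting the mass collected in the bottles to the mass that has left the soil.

Everything in the bottles first crossed the sand. Conservation of mass therefore gives soil release = collected mass + mass stored in the bed. Equating release with collection assumes that storage is negligible.

To find that storage, first estimate the bed's water content θ from its retention curve, flow rate and outlet suction. At concentration C, a unit volume holds θC in solution. Quartz sorbs little, but drained pores also contain air-water interfaces, where PFOS accumulates.

The work done in draining the pores creates those interfaces. Equating work with surface energy gives their area per volume as A = (ρg/γ)∫h dθ, with suction head h integrated from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension.

At low concentration, each unit of area holds KC, where K is the interfacial partition coefficient. A bed of thickness L thus stores LC(θ + KA) per unit cross-section. A drainage depth D delivers DC. Setting supply equal to storage gives the breakthrough requirement:

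D = L(θ + KA).

Taking θ = 0.07, A = 43 cm⁻¹ and K = 0.15 cm gives about 65 mm per centimetre of sand, almost entirely from the interfaces. This bed needs about 780 mm. After 500 mm, it may still hold most of what the soil released, and a small early peak would not show otherwise.

The inputs have little experimental support, so repeat the calculation with K from 0.03 to 0.6 cm. Then settle the matter by extracting the sand with its pore water and balancing soil, bed and leachate.

For a new design, keep D below about a tenth of expected drainage. Try stainless mesh over a perforated plate or minimal coarse gravel, or else model the bed and run longer. Avoid saturated packing. Verify any base against a conservative tracer at realistic unsaturated flow, because A vanishes at saturation and a flooded test misses the delay.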